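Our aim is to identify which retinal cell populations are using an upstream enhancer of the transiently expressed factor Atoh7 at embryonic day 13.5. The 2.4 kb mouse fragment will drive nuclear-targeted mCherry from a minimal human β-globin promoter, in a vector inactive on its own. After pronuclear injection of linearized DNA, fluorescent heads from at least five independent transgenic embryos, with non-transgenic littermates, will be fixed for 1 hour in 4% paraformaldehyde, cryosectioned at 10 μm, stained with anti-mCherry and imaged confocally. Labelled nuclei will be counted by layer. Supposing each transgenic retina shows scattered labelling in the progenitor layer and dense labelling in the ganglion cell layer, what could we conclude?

Agreement among independent embryos would attribute the pattern to the fragment, but would not date its activity. Atoh7 is expressed briefly around a progenitor's final division, whereas mCherry can persist for days, especially in postmitotic cells. Newborn ganglion cells reach their layer within roughly a day, so inherited protein alone could label it densely after the enhancer has switched off.

We could conclude that the enhancer is or was active in some progenitor-layer cells and in the ganglion cell lineage, but not that ganglion cells are using it at E13.5. Identifying current users requires in situ hybridization for mCherry RNA, ideally nascent transcripts, alongside cell-type markers.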